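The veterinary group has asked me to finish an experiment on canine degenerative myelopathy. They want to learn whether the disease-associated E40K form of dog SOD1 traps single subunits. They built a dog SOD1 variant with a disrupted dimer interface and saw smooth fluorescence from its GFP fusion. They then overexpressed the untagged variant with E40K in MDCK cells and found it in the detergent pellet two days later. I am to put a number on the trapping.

What I lack is a dish containing the variant without E40K. The human monomer F50E/G51E folds almost normally in a tube, yet untagged, it becomes about as insoluble as the ALS mutant A4V after 48 hours of overexpression in HEK293FT cells. I don't know that a dog variant in MDCK cells does likewise, so I must measure it. Otherwise I could credit E40K with protein that would have sedimented anyway.

The GFP pictures cannot settle this. Fusions of the human monomer look soluble too, and lacking inclusions is different from dissolving in detergent.

I will express the untagged variant alone, keeping their cells, expression level, timing and extraction. Wild type and A4V will be my low and high standards, and I will divide pellet by supernatant signal for each.

If the variant sits near wild type, their readout stands. If it sits high, I will compare ratios with and without E40K on days one and two, without treating the background as a constant. A difference would show influence, but trapping would still need independent evidence.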